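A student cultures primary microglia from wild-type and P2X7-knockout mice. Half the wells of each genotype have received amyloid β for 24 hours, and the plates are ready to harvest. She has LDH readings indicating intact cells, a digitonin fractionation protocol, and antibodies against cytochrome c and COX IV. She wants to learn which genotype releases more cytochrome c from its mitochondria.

**1. Why might the stronger cytosolic band belong to the genotype that releases less?**

Cytosol holds only the released protein that stays behind. Microglia given amyloid β seem to pack cytochrome c into microvesicles through a P2X7-dependent process. Wild-type cells could therefore release more yet retain less, narrowing or inverting the gap.

**2. What should she calculate?**

She should divide each mitochondrial cytochrome c band by COX IV, after confirming that treatment does not alter this marker. Calling that ratio m, each genotype's percentage loss is 100 × (1 − m_treated/m_untreated), using its own untreated wells. She reports wild-type loss minus knockout loss, with a confidence interval across independent cultures.

**3. Do her LDH readings allow her to discard the medium?**

No, because intact cells can shed vesicles. She should remove floating cells at 800 × g, return them to the harvest, and collect vesicles at 10,000 × g. Blotting equal cell equivalents tests whether cytosolic and vesicular gains explain the mitochondrial loss. This matters because export is not firmly established, and degradation or reduced synthesis can also deplete mitochondria.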